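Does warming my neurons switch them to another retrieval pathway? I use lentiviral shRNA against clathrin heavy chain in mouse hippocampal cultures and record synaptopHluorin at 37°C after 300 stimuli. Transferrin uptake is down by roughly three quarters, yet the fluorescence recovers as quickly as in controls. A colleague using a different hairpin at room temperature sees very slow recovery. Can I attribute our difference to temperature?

Compare your residual clathrin levels first. Retrieval can run almost normally on a quarter of the usual clathrin, then collapse at about an eighth. Transferrin uptake is already poor at both levels, so it cannot tell you whether your hairpins are equivalent. Deep depletion can block retrieval at 37°C too, and long trains are no reliable bypass.

Immunostain both preparations, subtract background, and divide the somatic signal in transduced cells by that in untransduced neighbors. Once you approach 70% loss, collect daily measurements until you reach 90% or more. Measure transferrin uptake and retrieval on matching days. For retrieval, use the initial slope of (F − baseline)/(peak − baseline), in percent per second, since nearly flat traces give unreliable time constants.

Now plot your data and your colleague's against clathrin remaining. If they follow one curve, knockdown depth can explain the disagreement. If they differ at equal depletion, test temperature directly with one hairpin. Reports from different labs are mixed and these thresholds come from one preparation, so check them in yours.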